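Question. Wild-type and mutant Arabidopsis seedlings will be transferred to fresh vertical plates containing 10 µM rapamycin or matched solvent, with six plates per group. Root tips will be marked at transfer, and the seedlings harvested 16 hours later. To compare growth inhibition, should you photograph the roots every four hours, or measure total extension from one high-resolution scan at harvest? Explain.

Model answer. A single reading of a drug response misleads if the response has time to subside beforehand. Manganese injected into mouse cortex, for example, brightens some targets on MRI within hours, but they dim by the next day, probably as removal overtakes supply.

On agar, root inhibition by 10 µM rapamycin can disappear after one or two days, possibly through precipitation. A six-day total then includes recovered growth, which is why long assays need daily marks and same-day controls.

This assay ends at 16 hours, so there are no recovered days to dilute the effect. Take the single scan. Divide each line's mean treated extension by that of its own solvent control, and test the line-by-treatment interaction on log growth, accounting for plate.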